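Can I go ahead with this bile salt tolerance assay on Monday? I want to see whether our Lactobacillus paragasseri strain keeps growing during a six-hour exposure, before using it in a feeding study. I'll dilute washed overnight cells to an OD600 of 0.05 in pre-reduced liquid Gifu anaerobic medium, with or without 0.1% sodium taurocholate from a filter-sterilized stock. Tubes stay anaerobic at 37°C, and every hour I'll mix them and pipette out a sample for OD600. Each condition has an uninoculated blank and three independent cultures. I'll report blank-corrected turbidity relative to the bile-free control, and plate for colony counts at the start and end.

The uninoculated blanks account for the colour of the medium and anything taurocholate does in it alone. They cannot account for turbidity produced by bacterial action on the bile salt. Lactobacillus paragasseri commonly carries bile salt hydrolases, and the cholic acid released from taurocholate can precipitate as a culture acidifies. The most plausible route to a misleading curve is therefore precipitate being read as growth while every blank stays clear.

The conditions limit that risk. At 0.1%, taurocholate is only about 1.9 mM, and cholate is considerably more soluble than the dihydroxy bile acids that readily form heavy precipitates. Gifu medium starts near neutrality and contains much less sugar than MRS, while the washed, dilute inoculum brings little acid with it. Substantial precipitation would require both extensive deconjugation and marked acidification within six hours. Some late haze remains possible, but a culture arrested near an OD600 of 0.05 would be unlikely to generate those conditions.

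More decisively, the design already includes a measurement that precipitate cannot inflate. Colony counts at the start and end will show whether viable numbers rose, independently of light scattering. Bile-induced clumping or altered chain length could shift the counts somewhat, but a clear multiplication alongside a rising hourly curve would be hard to explain without growth. Any serious disagreement would be visible in the data already being collected.

The remaining handling concerns are minor. Mixing before sampling addresses settling, pre-reduced medium and anaerobic incubation avoid an oxygen shock, and the bile-free tubes undergo the same repeated sampling. Those tubes will also reveal whether lag from the overnight culture consumes too much of the window. Three independent cultures are reasonable for distinguishing continued growth from arrest. A single conjugated salt does not reproduce intestinal bile, but the stated question concerns growth during this defined exposure, which the assay measures directly.

The assay can go ahead on Monday as written.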